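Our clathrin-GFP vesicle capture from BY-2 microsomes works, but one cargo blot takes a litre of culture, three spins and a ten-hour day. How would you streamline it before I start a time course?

I'd drop the microsome pelleting and capture directly from a cleared extract, then scale down. Pelleting and resuspension usually cost the most time and lose a good share of the vesicles.

Collect 50 to 100 ml of three- to four-day-old culture by vacuum filtration. Homogenise on ice in 1 to 2 ml of your current detergent-free buffer per gram, and spin once at about 10,000 g for 10 minutes. Rotate the supernatant with 25 to 50 µl of magnetic anti-GFP beads for 30 to 45 minutes, give three quick washes, and elute in 20 to 30 µl of sample buffer. Load nearly all of it for cargo, keeping a little for the bait. That should get you from cells to gel samples in about two hours, and you can freeze the eluates and blot another day.

Before committing, split one culture between the old method and the short one at 50, 100 and 250 ml. Compare cargo relative to captured clathrin, and include a free-GFP or untagged control and an ER marker such as BiP. Choose the smallest volume that gives a band comfortably above background, leaving room to see a decrease.

The main risk is that soluble clathrin-GFP, which your microsome step currently removes, will compete for the beads. You would see plenty of bait but less cargo. Try doubling the beads first. If that fails, restore one short spin, around 100,000 g for 20 minutes in a benchtop ultracentrifuge, ideally onto a small dense sucrose cushion so that the membranes disperse easily. Don't pre-clear at 30,000 g, which can remove larger clathrin-bearing compartments and their cargo. That pellet might even be all you need, but this is uncertain for BY-2, so first compare captures from it and the subsequent 100,000 g pellet.

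For the time course, draw every sample from one treated flask, with a matched mock flask, and chill each immediately in ice-cold buffer to stop trafficking. Keep the interval from harvest to capture constant, since coats are lost as extracts sit. Save an input from every point, and run each complete series on one gel. Freezing cells would make scheduling easier, but compare fresh and frozen in the pilot before relying on it.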